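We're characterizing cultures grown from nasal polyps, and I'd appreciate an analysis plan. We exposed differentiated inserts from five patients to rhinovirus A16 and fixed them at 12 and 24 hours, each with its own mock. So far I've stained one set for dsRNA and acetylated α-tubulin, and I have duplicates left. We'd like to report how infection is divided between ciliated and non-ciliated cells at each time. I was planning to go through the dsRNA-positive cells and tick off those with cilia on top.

Add FOXJ1 to your duplicates, and use it to identify ciliated cells once you have checked that it holds up in your system. With rhinovirus C, ciliated cells can lose their apical tubulin by 12 hours while retaining FOXJ1, so a tally of visible cilia places them in the wrong group. That evidence is narrow, reports from other labs vary, and it may not extend to A16 or to 24 hours.

For staining, combine J2 against dsRNA at 1:1000 with 2A5 against FOXJ1 at 1:200. They are mouse IgG2a and IgG1 respectively, so choose secondaries that distinguish those isotypes. Finish with directly conjugated anti-acetylated tubulin, and counterstain the nuclei. Use the tufted and untufted cells in each patient's mock to define FOXJ1 positivity.

Acquire stacks through the entire epithelium, with slices at most 1 µm apart. Follow each dsRNA signal to the correct nucleus in side views, and tally separately any you cannot trace.

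Now examine the marker at each time. If FOXJ1 is fading in infected cells, or many have tufts without it, you cannot trust a negative nucleus and should report identity as uncertain.

If it holds, a positive nucleus makes the cell ciliated even when its surface is bare. Note independently whether tubulin is apical, dispersed or absent. A negative cell with a convincing tuft goes in the ciliated group with a flag, and a cell with neither is non-ciliated. For each patient and time, divide the ciliated infected cells by all the infected cells you could score. Give the tuft-only figure beside it.

Finally, young ciliated cells express FOXJ1 before growing cilia. Ask whether bare FOXJ1-positive cells are proportionally more common among infected cells than among their uninfected neighbors and in mocks. If so, especially with scattered tubulin, damage is the likelier explanation. Both figures will omit any cells already shed.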